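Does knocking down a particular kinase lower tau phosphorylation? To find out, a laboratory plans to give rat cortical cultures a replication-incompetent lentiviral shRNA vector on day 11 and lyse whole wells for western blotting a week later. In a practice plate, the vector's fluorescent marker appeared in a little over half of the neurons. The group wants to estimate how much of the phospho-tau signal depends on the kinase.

Maturing neurons build a hyaluronan-rich mesh that appears to keep vector from reaching some of them. A lysate pools reached and unreached cells, so if a fraction f is transduced and each loses a proportion e of its signal, the band falls by about f × e. Vector alone keeps f low, understating the kinase's contribution.

To raise f, add freshly dissolved hyaluronidase at 10–30 U/mL with the vector, including in control-shRNA wells, and leave it for at least 48 hours. Extra death is not expected, but evidence is limited, so check survival and baseline phospho-tau against enzyme-free wells.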